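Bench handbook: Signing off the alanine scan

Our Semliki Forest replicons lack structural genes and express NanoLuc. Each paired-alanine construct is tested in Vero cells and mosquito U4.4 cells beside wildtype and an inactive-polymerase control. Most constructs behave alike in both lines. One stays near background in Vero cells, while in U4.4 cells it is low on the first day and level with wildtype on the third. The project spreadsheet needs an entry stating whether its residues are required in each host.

The late catch-up in U4.4 cells is the telling feature. A slow mutant could produce it, but so could wildtype revertants multiplying inside the transfected cells. NanoLuc cannot separate the two, and neither can replicate plates or the inactive control. Leave the entry blank until the U4.4 RNA has been sequenced.

1. Freeze some input transcript, and pair reporter readings with RNA harvests at 4, 12, 24, 48 and 72 hours. A takeover may be barely visible on day one.
2. Remove template DNA, run RT-PCR over the mutated site, and sequence the input and each reporter-positive condition. This is the decisive step, because it identifies what replicated. Omit reverse transcriptase from one reaction to detect surviving DNA.
3. At each engineered base, divide the height of the wildtype peak by all peak heights added together. Automatic calls conceal mixtures and partial reversion, and even traces can miss a minority under about 10 to 20 percent.
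4. Make sure that replicon RNA is clearly more abundant than in the inactive control. Failing that, use a later sample or the negative strand, since unreplicated input can drown out revertants.
5. Enter "reversion" if the wildtype fraction increases, and exclude those readings from fitness comparisons. The substitutions then carry a cost in both hosts.
6. Retest any such result from a freshly picked, verified clone. Stray wildtype template behaves identically and deserves extra suspicion when several bases have changed back.
7. If the alanines persist, sequence the full replicon in overlapping fragments, because a change elsewhere may compensate. Enter "tolerated" only with stable sequence and normal early kinetics, which this construct's lag argues against.
8. Compare wildtype amplification in the two lines before entering "host-specific," because a general defect can be undetectably dim in the less supportive line.
9. Send constructs that are at background everywhere for protein stability testing instead, since they have no signal to explain.

This precaution rests on limited evidence that does not wholly rule out contamination. How often takeover occurs and why hosts differ are unknown, so check each construct that gives signal.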